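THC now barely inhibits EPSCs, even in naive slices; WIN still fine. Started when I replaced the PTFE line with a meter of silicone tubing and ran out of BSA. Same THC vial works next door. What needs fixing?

Your THC is almost certainly disappearing into the silicone, and losing the BSA makes that worse. Silicone absorbs very lipophilic compounds, while BSA keeps THC in solution and off surfaces. WIN is less lipophilic and a full agonist, so it tolerates losses that would erase the effect of a partial agonist like THC.

Put the PTFE back and borrow some fatty acid free BSA, using your previous concentration or about 0.5 to 1 mg/mL, in baseline and vehicle solutions too. Add THC stock to the BSA-containing ACSF just before use, in a glass reservoir, keeping solvent at or below 0.1%. Bubble gently, because BSA foams. If your pump needs flexible tubing, keep that section as short as possible, or feed by gravity and pump only the outflow.

Discard the silicone, since it can leach cannabinoids into later recordings, and rinse the chamber with ethanol if its material allows, then plenty of water. Test a naive slice at your usual concentration, allowing 20 to 30 minutes for THC to act.

If inhibition is still weak, run freshly diluted THC from next door through your rig, and your working solution through theirs, to separate preparation from delivery. Treat the THC recordings made since the swap as having an unknown concentration, and repeat them.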